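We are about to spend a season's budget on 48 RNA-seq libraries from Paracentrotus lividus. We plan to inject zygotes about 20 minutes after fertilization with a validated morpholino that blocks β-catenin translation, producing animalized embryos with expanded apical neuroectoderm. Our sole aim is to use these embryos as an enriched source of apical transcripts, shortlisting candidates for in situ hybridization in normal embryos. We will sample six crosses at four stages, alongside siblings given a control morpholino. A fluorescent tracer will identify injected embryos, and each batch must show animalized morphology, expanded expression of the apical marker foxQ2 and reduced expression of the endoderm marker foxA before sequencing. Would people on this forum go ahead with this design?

What ends up in the spreadsheet is each transcript's abundance in animalized embryos relative to control siblings. For a high ratio to mean apical expression, the morpholino has to get in, apical tissue has to expand, and the transcript has to rise because that tissue makes it. I want to see where those could come apart.

A translation blocker leaves maternal β-catenin protein intact, so could injection after fertilization be too late or too weak? Twenty minutes is well before first cleavage, and I know that vegetal nuclear β-catenin appears several divisions later. More decisively, the reagent is validated, the tracer shows delivery, and every batch must show the morphology, expanded foxQ2 and reduced foxA. An ineffective knockdown would not reach the sequencer.

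Could a transcript rise without being apical? Certainly, since losing endomesoderm increases the share of reads from whatever remains, and morpholino stress or developmental delay could raise others. That would trouble me if the aim were to identify direct β-catenin targets or define the normal apical transcriptome. Here the ratio only nominates candidates, and in situ hybridization in normal embryos decides where they are expressed. A false lead costs a probe and some bench time.

Could real apical genes be missed? Some may need signals from tissues that these embryos lack, so the expanded territory may not contain every normal cell type. But a shortlist need not be complete, and the foxQ2 requirement shows that the territory of interest really is enriched.

That leaves whether the budget is well spent. Six crosses, four stages and two treatments make 48 libraries, with sibling comparisons absorbing much of the variation between parents. The stages give both early and later genes a chance to appear, and six pairs per stage should comfortably reveal the strong enrichments worth following up.

None of my objections threatens the stated purpose, and I am quite confident this will yield useful candidates. I would go ahead as designed.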